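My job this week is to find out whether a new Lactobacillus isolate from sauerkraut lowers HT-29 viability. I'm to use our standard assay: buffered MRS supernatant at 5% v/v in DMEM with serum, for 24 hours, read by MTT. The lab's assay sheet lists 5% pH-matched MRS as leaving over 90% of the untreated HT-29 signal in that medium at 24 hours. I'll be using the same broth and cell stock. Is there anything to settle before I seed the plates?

The thing to consider with a fixed supernatant dose is whether the broth will injure the cells on its own. That becomes a problem when a percentage is borrowed from another line, or when several lines are compared at one dose without knowing what each tolerates. In BEAS-2B, for instance, 5% MRS is already past the point of halving the MTT signal in a day.

Our sheet answers that question for this assay. It covers this broth, these cells, this medium, this exposure and this readout, and more than 90% of the signal remains. The isolate is the only new element, and changing it doesn't increase the amount of broth in a well. I have no reason to repeat the broth titration or move to a lower range. Exchanging the broth through a filter would only throw away small molecules that I want to include.

So the usual procedure applies.

1. I'll grow the isolate in our MRS and incubate an uninoculated tube beside it.

2. I'll spin down the culture, buffer the supernatant and sterile-filter it. The plain broth gets the same handling and the same final pH.

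3. I'll seed HT-29 at our normal density, with replicate wells for 5% supernatant, 5% broth and medium alone, plus cell-free blanks for each mixture.

4. After 24 hours I'll run the MTT assay, subtract the blanks and check the controls as I would on any plate.

5. I'll report 100 × supernatant signal/broth signal, and repeat with independent cultures.

A reproducible drop below the broth wells will then point to something the isolate did to the medium, measured against a healthy control. I'm seeding the plates today and going ahead at 5% with the matched broth control.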